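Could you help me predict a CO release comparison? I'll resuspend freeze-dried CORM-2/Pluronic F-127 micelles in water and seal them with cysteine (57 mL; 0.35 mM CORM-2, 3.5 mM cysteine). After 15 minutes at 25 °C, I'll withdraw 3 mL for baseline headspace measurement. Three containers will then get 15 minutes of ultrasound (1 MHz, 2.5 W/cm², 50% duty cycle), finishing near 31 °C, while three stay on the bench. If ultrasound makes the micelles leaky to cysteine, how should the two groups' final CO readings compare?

Pluronic micelles hold CORM-2 in a hydrophobic core, largely away from the dissolved cysteine that triggers CO release. CO is poorly soluble in water, so most of what forms moves toward the headspace. If ultrasound lets the tenfold excess of cysteine in, release should accelerate.

The sonicated containers also finish about 6 °C warmer, but that gradual rise should add only modestly to release, and in the same direction. The baseline withdrawal is the same for both groups.

Expect similar low baselines, followed by clearly higher final CO in the three sonicated containers, while the bench controls creep up only slightly through background release.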